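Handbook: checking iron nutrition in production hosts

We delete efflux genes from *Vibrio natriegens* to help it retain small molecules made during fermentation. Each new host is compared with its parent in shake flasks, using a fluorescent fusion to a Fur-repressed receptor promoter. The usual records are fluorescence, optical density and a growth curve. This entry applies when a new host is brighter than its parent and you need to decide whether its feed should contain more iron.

Diagnose iron shortage only when several Fur targets rise together and stay elevated without CpxR. In the related *V. cholerae*, efflux loss activates the Cpx envelope stress response, which induces the Fur target *hutA* on its own. That evidence is limited to one background in LB, so test your host as follows.

1. Choose at least three more Fur targets from different operons, and check what else regulates them. Promoters sharing a second regulator could mislead you together.
2. Measure all targets in the same medium and growth phase, and calculate host-to-parent ratios. This is the most informative step, because iron shortage predicts a coordinated increase.
3. Measure a *cpxP* reporter in both strains to learn whether Cpx is active.
4. Assay the elevated targets in the parent, the host and a *cpxR* deletion of each. The deleted parent shows whether CpxR affects basal expression. If the gap closes and the other targets were flat, assign the increase to Cpx.
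5. Confirm that the reporters respond to limitation. Start near 130 µM dipyridyl for an hour, with and without equimolar iron. Include the *cpxR* deletions, since chelation can itself activate Cpx.
6. Compare growth in low-iron and supplemented medium, with and without siderophore synthesis. If removing synthesis cures a defect, suspect toxicity from retained siderophore.

Do not substitute a quick iron addition for these steps. Iron represses siderophore synthesis and can thereby silence Cpx, so fluorescence is expected to fall under either explanation.

Record a flat panel with a CpxR-dependent signal as no evidence of iron limitation in the medium tested. Repeat the panel under production conditions before fixing the feed, because a dense fermentation may run short when a flask does not. Unchanged reporters also cannot exclude local iron loss from respiratory proteins.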